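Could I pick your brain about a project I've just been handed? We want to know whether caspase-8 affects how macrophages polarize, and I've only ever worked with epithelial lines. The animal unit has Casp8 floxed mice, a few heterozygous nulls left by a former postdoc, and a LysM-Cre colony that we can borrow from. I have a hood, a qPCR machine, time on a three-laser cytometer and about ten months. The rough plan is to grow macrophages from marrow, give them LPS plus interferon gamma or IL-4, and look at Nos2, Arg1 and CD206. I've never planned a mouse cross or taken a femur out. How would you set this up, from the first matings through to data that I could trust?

Use flox/flox LysM-Cre mice and skip the nulls, which may make progenitors lose caspase-8 too early, so undeleted cells take over.

- Cross LysM-Cre to flox/flox, then Cre-positive offspring to flox/flox. Allow six months, and use Cre-negative flox/flox littermate controls.
- Learn dissection on spare mice. Grow marrow for seven days on petri dishes in 100 ng/mL recombinant M-CSF. Results with this combination vary between labs, so check yield and deletion in your first mice.
- Compare untreated cells, LPS (10 ng/mL) plus interferon gamma (20 ng/mL), and IL-4 (20 ng/mL), at 24 hours.
- Use five or six sex-matched mice per genotype, measuring Nos2 and Arg1 by qPCR and CD206 by flow.

As backup, request Casp8/Ripk3 double knockout and Ripk3 knockout bones. Ripk3 loss and Nec-1s (10 to 30 µM) block necroptosis but can mask your phenotype, so keep them for secondary comparisons.

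Blot every prep for caspase-8 and include a viability dye, because selective death can mimic altered polarization.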